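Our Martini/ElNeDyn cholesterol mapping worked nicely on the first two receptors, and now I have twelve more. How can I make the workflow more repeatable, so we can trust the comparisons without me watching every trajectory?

I'd put everything into one version-controlled pipeline, using Snakemake or similar, with a small configuration file per receptor. Pin the software, force field and network settings, and reproduce your first two receptors before launching the rest.

Keep structure preparation under human review. Record the activation state, mutations, removed fusions and rebuilt loops, and save a residue map with generic numbering (GPCRdb if these are GPCRs). Use the same membrane throughout, with perhaps five 10 µs replicas from independently built bilayers.

Analyse them identically, for example in PyLipID with dual cutoffs near 0.475 and 0.8 nm. Compare equivalent sites, with uncertainties calculated across replicas.

Have each receptor produce a one-page report showing tilt, backbone RMSD, bilayer thickness, cholesterol density, binding event counts and occupancy per replica. Flag sites with fewer than about ten events, or replicas differing by over 20 points, and tune those limits on your first two receptors. Include the orientations of bulky side chains in key grooves against the atomistic structure, because ElNeDyn holds only the backbone and a ring can swing outward and alter a site in every replica. With virtual-site cholesterol, use lincs-iter 2 and lincs-order 12 at 20 fs to limit artificial temperature gradients.

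Run 2 to 3 µs of everything first to catch setup errors and any such flips. Restrain a flipped residue throughout production only if experimental structures and atomistic runs keep it inward, and apply the same rule to every receptor. After that, watch only flagged runs and one random replica per receptor, and confirm any headline difference with a second structure or atomistic runs.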